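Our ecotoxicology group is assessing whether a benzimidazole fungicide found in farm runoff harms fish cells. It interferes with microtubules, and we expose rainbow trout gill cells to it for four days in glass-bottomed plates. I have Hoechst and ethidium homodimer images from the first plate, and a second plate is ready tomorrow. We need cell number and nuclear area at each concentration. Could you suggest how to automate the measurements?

Add calcein-AM tomorrow and use the cell bodies as your counting objects. When mitosis is disturbed, nuclei may fragment or become undetectable in cells that still exclude ethidium. A nuclear count would multiply the former cells and omit the latter. The evidence for signal loss comes from a different compound in human cells, so treat this plate as your pilot.

Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst 33342 for the final 8 minutes. Check that this labels trout controls well at their culture temperature.

Outline bodies without nuclear seeds, add ethidium-positive cells, and flag any visible only by transmitted light. List inseparable patches separately. Detect DNA independently, then match the pieces to their bodies, retaining empty bodies with nuclear area left blank.

For each well, give the cell total and the fractions with fragmented and undetectable nuclei next to nuclear area. Verify the totals by blinded hand counts, and follow up missing signal with another DNA dye after fixation. If nearly every body has one nucleus at every concentration, you can return to counting nuclei.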